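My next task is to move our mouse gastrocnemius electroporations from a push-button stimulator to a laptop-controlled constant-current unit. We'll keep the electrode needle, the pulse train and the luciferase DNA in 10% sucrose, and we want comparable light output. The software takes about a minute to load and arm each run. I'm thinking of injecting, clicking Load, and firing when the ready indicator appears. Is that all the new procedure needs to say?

That order would lose me about half the expression. Sucrose lowers the conductance of mouse muscle only for a short while, and a minute's wait before constant-current pulses carries the same penalty whichever box supplies them. Copying the pulse settings isn't enough if I change the timing.

The software has to do its loading while the DNA is still in the syringe. I'll write the procedure so that we click Load, wait for the ready indicator, and only then insert the needle, inject, center the electrodes and fire immediately.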